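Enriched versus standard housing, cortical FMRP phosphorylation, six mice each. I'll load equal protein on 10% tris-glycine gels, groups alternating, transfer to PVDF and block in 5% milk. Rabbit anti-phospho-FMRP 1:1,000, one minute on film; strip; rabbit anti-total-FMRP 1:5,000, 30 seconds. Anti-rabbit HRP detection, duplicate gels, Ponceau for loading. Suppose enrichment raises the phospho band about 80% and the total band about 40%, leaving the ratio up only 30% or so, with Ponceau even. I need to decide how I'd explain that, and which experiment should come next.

Let's follow FMRP onto the membrane. Even Ponceau and alternating lanes make loading or transfer an unlikely source of a 40% difference. We then bind rabbit phospho antibody, strip, and add another rabbit antibody. Anything left behind is detected again, so a phospho increase could masquerade as a total increase and shrink the ratio.

How much would that take? If total FMRP were unchanged, carryover would have to supply half the control signal in the second image to turn an 80% rise into 40%. The phospho antibody is five times less diluted, but its exposure is twice as long. If the films look comparably dark, its signal is roughly half as bright, so stripping would have to fail almost completely. With 10–20% left behind, the true total rise would still be roughly 35–38%. Carryover becomes a serious explanation mainly if the phospho bands were much darker.

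Finally, the light reaches film, which has a narrow linear range. Saturated total bands could compress an 80% rise to 40%, while faint phospho bands near the threshold could exaggerate their rise. Neither would reverse the direction, but either could account for a ratio change as small as 30%.

Our likeliest reading is that enrichment increases FMRP abundance, with a smaller, less certain increase in the fraction phosphorylated, since 1.8 divided by 1.4 is about 1.29. Next we should run the same lysates on separate, unstripped membranes for each antibody, with a dilution series and preferably digital detection. Applying secondary alone to a stripped phospho blot will measure carryover directly. If the total rise holds, we pursue Fmr1 mRNA, synthesis and turnover, adding kinase and phosphatase work if the ratio also holds. If total comes back flat, we reinterpret the result as roughly 80% more phosphorylation of an unchanged pool.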